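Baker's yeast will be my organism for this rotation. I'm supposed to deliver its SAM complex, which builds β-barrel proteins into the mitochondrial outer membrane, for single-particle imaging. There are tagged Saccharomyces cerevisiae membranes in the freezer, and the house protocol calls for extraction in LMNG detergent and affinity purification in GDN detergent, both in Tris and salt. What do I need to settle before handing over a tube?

I need to know how many complexes each particle holds. SAM from another fungus, Thermothelomyces thermophilus, forms artificial dimers in these detergents, and 200 mM arginine added early shifts it toward single copies. If yeast SAM pairs up likewise, we could image an artifact.

I'll therefore follow the house protocol, concentrate the product and run blue-native PAGE to size the intact assemblies. Mostly complete single copies would mean no changes.

If I see unwanted dimers, I'll divide one membrane batch among no additive, 200 mM arginine and 200 mM extra NaCl, maintained from extraction through elution at matched pH. All three go on one gel. If arginine alone helps, I'll adopt it, and if salt does equally well, either will do. If both fail, I'll try other detergents or nanodiscs.

My benchmate may ask, "If you do get pairs, can you count on arginine?"

No, its benefit hasn't been established for yeast. I'll reserve membranes for the comparison and hand over the concentrate that shows mainly single complexes, with every subunit present on SDS-PAGE.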